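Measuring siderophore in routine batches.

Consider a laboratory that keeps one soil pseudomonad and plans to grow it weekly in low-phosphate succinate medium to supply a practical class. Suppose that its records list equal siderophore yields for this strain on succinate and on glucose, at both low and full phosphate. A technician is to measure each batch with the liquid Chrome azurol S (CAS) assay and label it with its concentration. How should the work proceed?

The customary medium is appropriate here. It becomes a liability when a strain produces much less in it than it could elsewhere. A single carbon source can make a strong producer seem weak, and reduced phosphate can lower yield in a rhodococcus. Unfamiliar isolates are therefore normally started on glucose and succinate in parallel at full phosphate. This laboratory, however, has only one strain, and its records show that neither change improves the yield. Low-phosphate succinate costs it nothing and keeps phosphate interference small.

Begin by washing the preculture three times in saline to limit carryover. Transfer the cells to the usual medium without added iron, and reserve some uninoculated medium for the blank and standards. Incubate under the established conditions until the normal harvest time, then centrifuge and collect the clear supernatant.

Prepare a series of desferrioxamine B standards in the reserved medium. Add the same proportion of CAS reagent to the standards, the blank and the supernatant. Siderophore withdraws iron from the blue dye complex, so absorbance falls as its concentration rises. Read at 630 nm when the color has stopped changing.

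For each standard and sample, calculate (blank − sample)/blank. Plot the standards' values against concentration, and read the batch concentration from the linear portion. A supernatant that lies above this range must be diluted and measured again, with the blank and the standards' medium diluted equally. Multiply that result by the dilution factor. There is no need for the routine fivefold dilution used with full-phosphate cultures, since this medium already contains little phosphate.

Label each batch with its concentration in desferrioxamine B equivalents, its medium and its harvest day. Additional glucose or full-phosphate flasks would only repeat what the records establish, so the technician should continue with low-phosphate succinate alone.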